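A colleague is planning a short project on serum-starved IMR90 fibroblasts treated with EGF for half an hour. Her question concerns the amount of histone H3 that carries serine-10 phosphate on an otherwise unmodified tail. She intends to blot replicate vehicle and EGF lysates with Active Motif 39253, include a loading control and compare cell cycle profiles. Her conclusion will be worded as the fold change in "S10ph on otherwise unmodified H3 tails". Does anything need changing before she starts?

The plan is sound. This antibody causes trouble when its signal is taken to represent all serine-10 phosphorylation. It cannot bind when the neighbouring lysine 9 is dimethylated, and in starved IMR90 cells those are the tails that detectably gain phosphate after 30 minutes of EGF. Findings on the growth factor response vary among laboratories, so anyone asking that broader question should check their own lysates with both a conventional antibody and a peptide-validated H3K9me2S10ph antibody.

Her question, however, is confined to otherwise unmodified tails, and so is her conclusion. The antibody detects that form properly. The doubly modified tail lies outside the project, which makes a reagent that ignores it the right choice. A second blot for the dual mark would not alter her answer.

Her controls also fit the job. Comparing cell cycle profiles matters because mitotic cells can dominate the signal, and dividing by the loading control and then the vehicle mean gives the fold change she wants. She should run the experiment with her one antibody and keep her wording.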